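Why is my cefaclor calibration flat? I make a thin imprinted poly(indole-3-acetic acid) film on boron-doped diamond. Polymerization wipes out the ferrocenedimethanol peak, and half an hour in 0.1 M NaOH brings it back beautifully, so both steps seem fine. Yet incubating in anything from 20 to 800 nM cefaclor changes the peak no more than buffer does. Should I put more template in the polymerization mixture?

Flat curves like this can arise because extraction leaves a film so thin and porous that ferrocenedimethanol reacts easily whether the sites are filled or empty. The earlier blocking cannot tell you otherwise. Before adding template, switch to 10 mM ferricyanide in pH 7.4 phosphate. People avoid it because anionic films suppress it, but you need that remaining hindrance. Look for an extracted peak, I₀, clearly below bare, then rebind and read I. This ranking is not widely tested, so verify that (I₀ − I)/I₀ exceeds the value on non-imprinted films.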